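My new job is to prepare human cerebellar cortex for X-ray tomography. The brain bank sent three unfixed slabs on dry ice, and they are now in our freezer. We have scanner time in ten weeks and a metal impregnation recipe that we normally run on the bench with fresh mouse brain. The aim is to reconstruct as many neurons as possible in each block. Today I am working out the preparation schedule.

A neuron appears in these scans because metal has accumulated inside it, which depends on the cell surviving until the stain arrives. Freezing has only paused decay in my slabs. On the bench they would resume digesting themselves, and I could lose roughly three quarters of the neurons I might otherwise see.

My schedule therefore has to be built around a month in ice water. On day 0, I trim the barely thawed tissue to 3 mm and drop it into prechilled Golgi-Cox solution, containing mercuric chloride, potassium dichromate and potassium chromate at 1% each. The jars stay sealed, dark and continuously iced, with cold replacements of solution on days 1, 8, 15, 22 and 28. On day 30, I take the blocks out for paraffin embedding. Stopping halfway would cost me branches and spines.

I expect some distal dendrites to remain unfilled, a fair price for having many more cells. This approach has had little replication, so I will inspect 100 µm sections of a spare piece first. Whether our scanner resolves spines needs its own check.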